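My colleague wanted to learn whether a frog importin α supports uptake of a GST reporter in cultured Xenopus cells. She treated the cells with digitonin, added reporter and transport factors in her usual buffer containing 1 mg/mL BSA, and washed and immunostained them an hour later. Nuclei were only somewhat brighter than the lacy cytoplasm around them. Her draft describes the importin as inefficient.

That conclusion is premature, because the lacy signal may be reporter adsorbed to cytoplasmic remnants despite her low BSA dose. She should repeat with 0.01% Triton X-100 in the reaction, which can suppress adsorption without stopping nuclear accumulation. Tenfold more BSA is the fallback, though it may be slightly less effective. Neither is established for these frog cells, so she should compare both with unblocked buffer. After the hour, an antibody recognizing a frog intranuclear protein, applied without further permeabilization, should stain only a 0.25% Triton control. A reporter-sized dextran should also stay out.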